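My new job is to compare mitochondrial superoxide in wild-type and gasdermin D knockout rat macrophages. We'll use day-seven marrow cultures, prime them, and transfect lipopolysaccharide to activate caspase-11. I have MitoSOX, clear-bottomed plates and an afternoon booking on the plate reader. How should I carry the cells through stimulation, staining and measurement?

I'll be asking cells to report on a process that destroys them, and chiefly in one group. Signals collected that way tend to come from whichever cells were spared. I remember that a stress reporter in fly larvae seems confined to survivors after prolonged cell killing, probably because cells far into death lose it.

My wild types should be the ones dying, by bursting, while the knockouts stay and fluoresce. That could flatten a real wild-type excess into an apparent tie. Adjusting the timing helps in flies, but an early reading here might precede the response.

So I'll split each genotype, stimulated and resting, between plain medium and 5 mM glycine, which holds off rupture without closing gasdermin pores. It goes in an hour before transfection and stays in every solution afterwards. I can't assume that protection carries over from infected mouse cells to transfected rat cells, so I'll measure lactate dehydrogenase release before staining. Glycine should make it about equal between genotypes. If so, higher wild-type fluorescence appearing only with glycine would support a contribution that lysis had concealed.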